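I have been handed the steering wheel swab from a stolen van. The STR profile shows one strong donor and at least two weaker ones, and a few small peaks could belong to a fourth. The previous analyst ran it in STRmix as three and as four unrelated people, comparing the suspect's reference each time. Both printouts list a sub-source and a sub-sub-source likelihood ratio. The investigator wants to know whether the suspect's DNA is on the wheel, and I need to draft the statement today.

I need a likelihood ratio (LR) that averages whole-profile results over the positions he could occupy. In MaSTR, that would mean taking the Overall LR, despite its "sub-sub-source" label. Its "sub-source" Simple LR loses track of position between loci and can exceed 1 for non-contributors when one person too many is assumed.

These runs came from STRmix, though, whose sub-source LR already accounts for contributor order across the whole profile. I have no reason to switch. I will report the sub-source figure as usual, and mention it if three and four contributors give different conclusions.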